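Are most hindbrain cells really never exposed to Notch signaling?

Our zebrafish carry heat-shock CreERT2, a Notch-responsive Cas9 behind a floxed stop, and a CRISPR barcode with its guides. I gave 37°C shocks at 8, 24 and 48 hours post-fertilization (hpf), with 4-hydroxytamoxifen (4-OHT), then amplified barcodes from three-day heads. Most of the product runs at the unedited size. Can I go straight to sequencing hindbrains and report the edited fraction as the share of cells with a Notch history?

Best answer: Fix the induction first. Each shock probably supplies CreERT2 so briefly that few cells unlock Cas9. Three spaced shocks do little better than one, which edits roughly a fifth of barcodes. Many short pulses can reach about four fifths without noticeably raising mortality.

1. Shock at 8 hpf for 35 minutes at 37°C, then incubate overnight in 10 µM 4-OHT at 28.5°C.
2. At 24 hpf, put each carrier in its own PCR tube with 100 µl of 10 µM 4-OHT in embryo medium.
3. With lid heating off, run 16 thermocycler cycles of 25 minutes at 37°C and 45 minutes at 28.5°C. Refresh the drug after cycle four.
4. Around 48 hpf, give four hours in dishes of 10 µM 4-OHT at 28.5°C, then wash.

The schedule rests on few animals, so sequence single-shock siblings and siblings cycled without drug alongside, and follow survival through day six. Cycling makes deletions larger, so retain short amplicons and report the fraction you cannot map.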